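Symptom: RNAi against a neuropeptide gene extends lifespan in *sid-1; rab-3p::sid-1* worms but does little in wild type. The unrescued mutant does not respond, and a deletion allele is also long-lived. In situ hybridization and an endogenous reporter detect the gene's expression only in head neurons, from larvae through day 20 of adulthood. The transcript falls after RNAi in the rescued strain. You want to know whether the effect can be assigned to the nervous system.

The deciding detail is that the target is expressed only in neurons, even in old animals. Lifespan results from *rab-3p::sid-1* strains can be ambiguous because the promoter may become active in the intestine from about adult day 5, allowing a gene expressed there to be silenced too. Here the intestine has no detectable target transcript to lose. Even if it became sensitive to RNAi, that would not provide another site of action for this gene.

Read the experiment in the usual way. The weak wild-type response is expected, since neurons normally respond poorly to feeding RNAi and neuronal SID-1 improves their uptake of double-stranded RNA. The reduced transcript confirms knockdown, and the deletion allele argues against an off-target effect.

Compare target RNAi with empty vector within each strain using a log-rank test, show the independent replicates, and include the expression data from aged animals. Report that reducing this gene's expression in neurons extends lifespan. An additional intestine-specific knockdown is unnecessary for that claim.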